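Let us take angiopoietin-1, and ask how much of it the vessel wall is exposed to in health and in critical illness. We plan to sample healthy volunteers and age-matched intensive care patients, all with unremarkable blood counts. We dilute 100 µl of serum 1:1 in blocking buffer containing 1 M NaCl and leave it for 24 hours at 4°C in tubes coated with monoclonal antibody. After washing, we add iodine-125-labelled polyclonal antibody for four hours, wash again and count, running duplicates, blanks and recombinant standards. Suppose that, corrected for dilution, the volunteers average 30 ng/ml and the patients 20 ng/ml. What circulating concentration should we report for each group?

I start with the salt, which could weaken antibody binding, and the long cold incubation, which could lose protein to surfaces. Standards treated alike should absorb most of those effects, so I expect only modest errors.

The collection tube worries me much more. Making serum means clotting blood, which activates platelets, and their granules store angiopoietin-1. To matter, that release need only rival the amount already free in blood. It probably far exceeds it: platelet-poor plasma typically holds roughly a few ng/ml or less, whereas serum holds tens. Normal blood counts don't rescue the comparison, since everyone's platelets still discharge in the tube. Even within the normal range, a one-third difference in platelet number, or partly emptied granules in critical illness, could explain the entire gap.

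I would therefore report no circulating concentration for either group. The 30 and 20 ng/ml are serum values, mostly reflecting platelet release, and cannot be converted into vessel wall exposure. I would collect fresh blood gently into citrate with platelet inhibitors (CTAD), promptly spin it twice to obtain platelet-poor plasma before freezing, and check platelet factor 4 for activation. I expect much lower values in both groups, and the difference may not survive.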